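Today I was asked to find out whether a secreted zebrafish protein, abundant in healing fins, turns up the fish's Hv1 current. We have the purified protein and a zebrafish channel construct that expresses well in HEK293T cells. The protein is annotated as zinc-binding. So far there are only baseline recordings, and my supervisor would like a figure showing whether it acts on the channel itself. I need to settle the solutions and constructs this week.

The natural first move is to put EGTA in everything, so that any remaining effect cannot be zinc removal. But external chelator alone shifts human Hv1 by around −40 mV in these cells and can completely hide activation by albumin. If the fish channel behaves similarly, I could erase my own signal. I do not know whether it does, so I will check.

My main bath will therefore have no chelator or added divalents, just 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. The pipette gets 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5. Only a side aliquot of bath gets 1 mM EGTA. Before any long series, I will record with no addition, protein, EGTA and the two combined, keeping pH equal.

From −60 mV, I will step for 1.5 s to voltages up to +60 mV, once every 10 s. The reversal potential, Vrev, gives me G = I/(V − Vrev), and fitting G = Gmax/[1 + exp(−zF(V − V½)/RT)] gives the midpoint, V½. Albumin at 500 µM on human Hv1 will show that the setup works.

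Suppose the protein works only without EGTA. That could mean zinc removal or saturated gating, so I will need a channel that binds zinc poorly. I will make the fish counterpart of human H140A and verify its reduced zinc sensitivity. A preserved response would argue against simple scavenging.

Next come S3–S4 loop mutations and swaps with an insensitive homolog, to see whether sensitivity follows the loop. Changes at the position matching human H193 need care, since that residue also coordinates zinc.

Finally, I will test association by FRET, with and without EGTA, against an unrelated protein of similar mass. Even with binding confirmed, I should say that metal removal may contribute, because how chelators shift gating is still unsettled.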